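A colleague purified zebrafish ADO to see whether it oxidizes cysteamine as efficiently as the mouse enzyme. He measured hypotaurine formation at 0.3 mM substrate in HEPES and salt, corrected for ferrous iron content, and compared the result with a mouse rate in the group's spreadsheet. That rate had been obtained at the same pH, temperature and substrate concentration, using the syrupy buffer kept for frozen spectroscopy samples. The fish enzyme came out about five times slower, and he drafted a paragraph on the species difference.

The syrupy buffer is the clue, because buffers for frozen spectroscopy often contain concentrated glycerol. At 40 to 55%, glycerol makes mouse ADO roughly five to seven times more efficient with cysteamine, seemingly by favoring chelation of the ferrous iron through thiolate and amine. That could account for his entire gap.

He should find the buffer recipe and remeasure both proteins side by side. Each 1 mL reaction should receive 0, 500 or 688 µL of 80% glycerol, less any carried in with the enzyme, giving 0, 40 or 55%. All should contain 20 mM HEPES at pH 8 and 50 mM NaCl and be gently aerated at 25 °C. He should start them with fresh cysteamine, subtract enzyme-free rates, and calibrate hypotaurine separately in each solvent. Matching viscosity with sucrose or PEG-200 would fail because, like BSA, they inhibit the mouse enzyme.

Knowledge of this activation is limited to mouse ADO, so the zebrafish response must be measured. His paragraph should claim only differences that persist at equal glycerol content.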